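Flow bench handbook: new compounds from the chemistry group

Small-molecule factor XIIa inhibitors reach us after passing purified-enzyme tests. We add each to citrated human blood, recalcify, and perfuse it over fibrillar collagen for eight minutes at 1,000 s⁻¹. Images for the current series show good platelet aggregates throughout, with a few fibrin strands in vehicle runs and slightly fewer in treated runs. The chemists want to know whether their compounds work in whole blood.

The vehicle runs contain almost no fibrin, so the compounds have almost nothing to inhibit. Add immobilised tissue factor (TF). It need not bypass factor XIIa completely, and inhibition can remove more fibrin with it than without it.

1. Coat two 2 µL collagen spots (50 µg/mL) for an hour, rinse, overlay one with about 500 pM TF, and block. Place the TF spot downstream so that its thrombin cannot wash over the other.
2. Titrate TF until vehicle fibrin builds mainly between minutes four and eight, because onset shortens as TF rises.
3. Run corn trypsin inhibitor (40 µg/mL at collection), inactivated factor VIIa (1 µM), and their combination beside each compound. Together they should suppress fibrin most, showing that both pathways contribute.
4. Judge compounds primarily on collagen/TF, subtracting treated from vehicle coverage for each donor. Report baselines and absolute differences, because percentages near background are unstable.
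5. Confirm that corn trypsin inhibitor lowers fibrin on each coating batch, since the evidence is modest and other labs' findings vary. If it fails, adjust TF before rejecting any compound.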